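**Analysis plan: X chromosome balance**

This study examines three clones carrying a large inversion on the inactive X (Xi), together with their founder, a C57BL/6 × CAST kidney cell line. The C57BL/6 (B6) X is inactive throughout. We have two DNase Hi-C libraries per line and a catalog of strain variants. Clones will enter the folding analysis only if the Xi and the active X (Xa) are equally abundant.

We will discard all intrachromosomal (cis) pairs before estimating abundance. These pairs exaggerate the Xi and could make us reject a balanced clone. We will not rely on division by the founder, because an inversion that alters folding may increase the exaggeration.

The remaining trans pairs must be deduplicated, have mapping quality of at least 30 at both ends, and not link the two Xs. Each end will be genotyped independently of its mate. After removing autosomes with outlying allelic ratios, we will compute the following for each library:

Xi/Xa = (B6 X ends / CAST X ends) / (B6 autosomal ends / CAST autosomal ends).

A clone will pass if its value lies within the spread of autosomal ratios normalized the same way. Ratios from all pairs, cis pairs and cis pairs at least 20 kb apart will serve only as diagnostics.

Since this approach has limited validation and unknown sensitivity to low-level mosaicism, we will check it against genomic DNA. X-paint FISH will supply absolute counts.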